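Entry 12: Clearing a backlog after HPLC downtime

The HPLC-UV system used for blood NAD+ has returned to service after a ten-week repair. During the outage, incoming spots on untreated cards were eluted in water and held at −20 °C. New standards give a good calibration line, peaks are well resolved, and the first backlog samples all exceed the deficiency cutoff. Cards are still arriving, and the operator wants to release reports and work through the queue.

Add two volumes of acetonitrile to every new eluate before freezing it, and withhold the backlog reports. NAD+ drops on cards, but in water at −20 °C it can increase by half to nearly threefold, probably enzymatically. Good chromatography measures that extra NAD+ faithfully, so passing the cutoff does not exclude deficiency. Recalibration, belated solvent and fixed correction factors cannot repair these tubes. Re-extract spare spots whose storage is validated, or recollect on guanidinium-coated cards, which also prevent the increase. Stability evidence is sparse, so confirm that stored aliquots read 85–115% of fresh ones.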